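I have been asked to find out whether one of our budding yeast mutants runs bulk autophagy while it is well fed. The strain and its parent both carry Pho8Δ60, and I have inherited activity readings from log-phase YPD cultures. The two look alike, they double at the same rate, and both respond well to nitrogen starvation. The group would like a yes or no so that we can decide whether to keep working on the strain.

I cannot say no yet. This assay measures accumulated enzyme, and growth keeps diluting it. In a simple model, steady-state signal above background equals flux × doubling time / ln 2. With a 90-minute doubling, cells hold about 2.2 hours of flux, so a mutant running at one-fifth of the starvation rate would show only about a tenth of a four-hour starvation increase.

Equal growth rates do not help, because the gap between strains shrinks while background stays. Nor does the starvation control, since those cells barely divide. I need to stop division and let the signal build.

1. I will keep at least three cultures per strain in log phase overnight at 30 °C, including synthetic medium, where growth is slower and this approach is best supported.
2. I will dilute to OD600 0.3, take a starting sample, and split each culture three ways.
3. One portion gets one volume of fresh 2 M hydroxyurea, dissolved in the same medium, per nine volumes of culture, giving 200 mM. Rapamycin will not do, as it induces autophagy itself.
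4. The second gets plain medium and stays in log phase by dilution. The third gets four hours of nitrogen starvation.
5. I will track OD, harvest 15–20 OD units from treated and untreated portions at four and eight hours, and normalize activity to protein.

I am looking for a rise in the arrested mutant while wild type stays flat. If wild type rises, drug stress confounds the comparison. A positive should retain Sch9 Thr737 phosphorylation, showing active TORC1, and require Atg17 but not Atg19. Autophagic bodies in electron micrographs of the untreated pep4Δ mutant would show that induction needs no drug.

The approach rests on one hyperactive Atg13 allele, and dilution is inferred. Arrested cells also gain mass, so I will not claim an absolute flux. For now, my answer is "inconclusive."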